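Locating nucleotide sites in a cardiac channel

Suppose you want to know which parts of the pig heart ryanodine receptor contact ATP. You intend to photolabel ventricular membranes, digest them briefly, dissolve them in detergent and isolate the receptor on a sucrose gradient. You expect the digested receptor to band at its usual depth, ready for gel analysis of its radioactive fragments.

The protein is cut before it is purified, so purification selects for pieces that stay attached. In rabbit skeletal RyR1, most of a heavily labeled 70-kDa fragment remains higher in the gradient, although the nicked channel sediments like the intact one. Sampling the peak alone undercounts that region. The cardiac receptor may behave similarly and needs a recovery check.

Set aside some solubilized digest before centrifugation, and afterward retain all fractions and the pellet. On one gel, load the same percentage of the input, the peak, a pool of aliquots from the other fractions, and the pellet. Include matching samples labeled in excess ATP.

Trace any competable band depleted from the peak through the individual fractions. Establish its identity, for example by N-terminal sequencing, since muscle membranes contain other ATP-binding proteins, including the calcium pump. For specific labeling per unit protein, subtract its label-to-stain ratio with competitor from the ratio without.

Base the map on the entire gradient unless the peak proves to contain essentially all of every receptor fragment's competable input signal.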